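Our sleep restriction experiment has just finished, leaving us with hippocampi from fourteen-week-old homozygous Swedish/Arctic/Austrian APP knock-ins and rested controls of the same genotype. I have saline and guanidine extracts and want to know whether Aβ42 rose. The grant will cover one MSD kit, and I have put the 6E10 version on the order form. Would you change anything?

I would switch to 4G8. Although its epitope includes the Arctic site, it is described as the more sensitive option for young brains of this genotype. That claim has little published support, so borrow some 6E10 wells if possible and see which kit quantifies pooled extract at greater dilution. An epitope map cannot tell you that. Start saline extracts undiluted and guanidine extracts at 1:20, match the standards' buffer, and check linearity and spike recovery. Report restricted-to-rested fold changes, in which any constant under-reading of Arctic peptide should cancel.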